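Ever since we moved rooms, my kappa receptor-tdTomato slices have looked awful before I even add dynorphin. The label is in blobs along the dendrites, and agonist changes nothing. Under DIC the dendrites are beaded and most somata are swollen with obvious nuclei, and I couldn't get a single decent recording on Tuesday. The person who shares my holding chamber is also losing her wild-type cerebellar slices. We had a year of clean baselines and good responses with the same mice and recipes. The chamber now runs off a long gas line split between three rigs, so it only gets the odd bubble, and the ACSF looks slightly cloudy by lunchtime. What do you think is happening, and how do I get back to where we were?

Your slices are almost certainly starved of carbogen. Hypoxia causes the swelling and beading, while CO2 loss raises pH and precipitates calcium salts, clouding the ACSF. The blobs reflect injured dendrites.

- Give the chamber its own cylinder or regulated line, check for leaks, and fit a fresh diffuser for steady, fine bubbles.
- Clean the chamber and make fresh ACSF, bubbling for 20 minutes before adding calcium.
- Confirm pH 7.3 to 7.4 in the chamber, both morning and lunchtime.

One day on a borrowed cylinder should settle it. If cloudiness persists at the correct pH, check for bacterial growth, replace the tubing and try the old room's water. Resume dynorphin once dendrites are smooth and cells patch normally.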